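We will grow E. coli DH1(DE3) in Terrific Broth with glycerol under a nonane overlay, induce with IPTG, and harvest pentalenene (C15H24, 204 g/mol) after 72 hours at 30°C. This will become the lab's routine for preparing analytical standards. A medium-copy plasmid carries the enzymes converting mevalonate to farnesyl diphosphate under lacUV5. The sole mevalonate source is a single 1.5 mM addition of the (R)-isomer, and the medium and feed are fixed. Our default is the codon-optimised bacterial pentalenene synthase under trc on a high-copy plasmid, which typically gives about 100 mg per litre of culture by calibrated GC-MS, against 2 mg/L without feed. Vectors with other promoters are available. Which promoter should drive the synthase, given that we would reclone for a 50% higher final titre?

A different promoter could raise the final titre if synthase activity currently leaves substrate unconverted or lets it escape into side products. Strong expression from a high-copy plasmid might also burden the cells or yield insoluble enzyme, so a weaker promoter is conceivable too. Either argument depends on how much product remains to be gained.

Each pentalenene molecule comes from one farnesyl diphosphate, which requires three five-carbon units and therefore three mevalonates. The feed is the usable (R)-isomer, so all 1.5 mM counts, giving at most 0.5 mM pentalenene. At 204 g/mol, that is 102 mg per litre of culture. The default already gives about 100 mg/L, whereas the recloning threshold is about 150 mg/L.

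The host's native isoprenoid pathway can also supply precursor from glycerol, so the feed is not quite the whole budget. However, the unfed culture gives only 2 mg/L, putting the combined ceiling near 104 mg/L. Reaching the threshold would require roughly 25 times that native contribution. Changing the synthase promoter does not directly increase precursor supply, and a synthase that already captures nearly all the fed material is unlikely to be missing so large a native flux.

Measurement could create a false impression of complete conversion if the titre referred to the smaller nonane volume, but it is stated per litre of culture and comes from calibrated GC-MS. A modest calibration error would not open a 50% gap. Evaporation, toxicity and plasmid loss cannot be costing much final yield either, since nearly all the theoretical product is recovered. Faster expression might finish the conversion sooner, but that would not increase the amount harvested at 72 hours.

With this feed fixed, no promoter can reasonably be expected to repay recloning. Keep the synthase under trc and adopt the existing construct for routine preparation of the standards.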